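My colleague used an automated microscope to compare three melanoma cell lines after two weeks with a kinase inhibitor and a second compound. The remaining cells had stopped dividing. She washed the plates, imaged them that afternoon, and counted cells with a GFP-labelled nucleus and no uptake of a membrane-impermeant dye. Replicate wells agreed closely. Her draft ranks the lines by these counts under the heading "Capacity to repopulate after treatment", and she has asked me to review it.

The images support a claim about intact cells remaining, but the heading needs another experiment. A drug-arrested cell can stay attached, fluorescent and dye-excluding long after it has lost the ability to divide. Meanwhile, a nearly bare well may hold a few cells that will cover it. Close agreement among replicates cannot reveal this, and the true order of the lines could be the opposite of hers.

She should keep independently treated wells for each line, dose and schedule, including wells given only the kinase inhibitor. After washing, she should feed them drug-free medium and image them weekly. A well counts as recovered if its population expands by a preset deadline and keeps growing after passage. She can then report recovered wells divided by total wells, with a binomial interval, beside the absolute counts at washout. Controls should regrow, and negative wells should be kept longer to catch late recovery.

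The size of any mismatch depends on the cells and drugs, so she must measure it in these lines. Until then, the heading should read "Dye-excluding cells at washout".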